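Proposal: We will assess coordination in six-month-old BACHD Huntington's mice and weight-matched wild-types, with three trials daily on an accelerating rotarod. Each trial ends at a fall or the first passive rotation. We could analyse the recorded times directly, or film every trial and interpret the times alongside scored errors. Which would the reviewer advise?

Review: You are using time to represent skill, which misleads when something besides skill can improve the time. On poles and beams, impaired BACHD mice can finish ahead of controls, possibly by sliding or braking poorly. Laboratories disagree about this, so check the direction locally if you ever adopt those tasks.

That reversal, however, needs a finish line that an uncontrolled animal can reach early. Your task rewards staying on, and the clock stops when a mouse falls or rides around the drum. Losing control can only cost it seconds. Take the first option, and read shorter times as poorer performance in the usual way.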